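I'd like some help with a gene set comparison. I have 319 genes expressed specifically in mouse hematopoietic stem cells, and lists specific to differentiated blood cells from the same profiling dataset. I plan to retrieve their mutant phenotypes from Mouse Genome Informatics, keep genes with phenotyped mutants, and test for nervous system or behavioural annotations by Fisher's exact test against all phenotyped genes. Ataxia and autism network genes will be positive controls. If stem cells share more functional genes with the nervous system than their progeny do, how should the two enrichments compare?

The stem cell list should show the stronger enrichment. A larger fraction of its phenotyped genes should carry nervous system or behavioural annotations, giving a higher odds ratio than the differentiated cell lists. I would expect the stem cell odds ratio to be above one, with the differentiated lists nearer to one or below it, although your hypothesis strictly predicts only the ordering. The ataxia and autism sets should be clearly enriched, probably more than either blood set.

The reasoning is that a gene needed in the nervous system tends to give a neural or behavioural phenotype when mutated. If more such genes sit in the stem cell list, more of that list will be annotated accordingly. Restricting both the lists and the background to genes with phenotyped mutants keeps unstudied genes from being counted as negatives, and drawing the lists from one dataset keeps their definitions comparable.

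Compare the odds ratios and their confidence intervals, because the P values also depend on list size. Only some of your 319 genes will survive the filter, and a longer list can give a smaller P value with weaker enrichment. For the same reason, significance in one list and its absence in another does not establish that they differ. You can test that directly with the counts you will already have, using one more Fisher's test of stem cell versus differentiated genes, split by presence or absence of a neural or behavioural annotation. Count each gene once, however many alleles or terms it has.

A direct odds ratio above one, with an interval that excludes one, would support your hypothesis. Similar proportions with a narrow interval would argue against it, provided the positive controls behave as expected.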